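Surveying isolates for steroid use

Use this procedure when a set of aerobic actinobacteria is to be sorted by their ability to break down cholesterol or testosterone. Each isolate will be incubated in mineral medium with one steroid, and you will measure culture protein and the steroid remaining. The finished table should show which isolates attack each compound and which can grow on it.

The customary screen uses one recipe throughout, and so it can overlook real degraders. Some actinobacteria act on these steroids only with a suitable carrier, and the requirement differs by strain and steroid.

1. Supply 0.5–1 mM steroid alone, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol, since neither carrier suits every strain. You may run these in turn and stop at a reproducible, controlled positive.
2. Check carrier tolerance on a known substrate, because these doses are only starting points. Reduce any dose that impairs growth.
3. Use duplicates with matching steroid-free and uninoculated controls, to reveal growth on the carrier and losses without cells.
4. Measure protein and extract whole cultures for steroid and metabolites, so that solid and cell-bound material counts.
5. Repeat negatives in all three media with an additional organic substrate, which some strains also need. Removal here counts as metabolism. Growth on the steroid requires removal without that supplement, plus more protein than the steroid-free control.
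6. If every test fails, enter "metabolism not detected" and list the conditions.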